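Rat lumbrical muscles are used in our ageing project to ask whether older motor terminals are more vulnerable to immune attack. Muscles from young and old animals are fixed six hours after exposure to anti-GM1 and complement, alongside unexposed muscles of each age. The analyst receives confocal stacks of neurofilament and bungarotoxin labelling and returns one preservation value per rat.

1. Count a terminal as preserved only if its neurofilament branches run continuously through the stack. Freshly broken pieces can still stain, so intensity or presence would understate injury.
2. Apply this rule blind to at least 100 bungarotoxin-selected endplates per rat to limit bias, recording normal, fragmented or absent.
3. Return 100 × normal / all three categories, so that fragments count as damage.
4. Compare with unexposed muscle of the same age, since ageing also alters terminals. The rule rests on limited mouse evidence, so check that exposure produces fragments in rats.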